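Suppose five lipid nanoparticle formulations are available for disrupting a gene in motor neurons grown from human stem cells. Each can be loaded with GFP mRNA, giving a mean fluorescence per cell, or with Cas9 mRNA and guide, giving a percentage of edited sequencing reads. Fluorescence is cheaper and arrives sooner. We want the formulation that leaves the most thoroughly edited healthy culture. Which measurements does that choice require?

Start from how each number is produced. For a given formulation:

B = total GFP signal / number of cells measured

E = edited target copies / all target copies recovered from surviving cells

Choosing on B is safe only if a higher B implies a higher E. But B can keep rising as a few cells make more protein, whereas a fully edited cell can add nothing further to E. The two numbers also come from different cargoes. Nothing in the definitions forces their orders to agree.

In such neurons they can indeed disagree: a severalfold lead in B can accompany less than half the E. Uneven uptake, loss of heavily loaded cells and cargo-dependent handling are possible causes, none established. The frequency of reversal is also unknown.

It follows that E must be measured for dim and bright candidates alike. Load all five with Cas9 mRNA and the same modified guide, treat three wells each at equal total RNA, and sequence together at two weeks, noting survival. Select the highest E among those with acceptable survival.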